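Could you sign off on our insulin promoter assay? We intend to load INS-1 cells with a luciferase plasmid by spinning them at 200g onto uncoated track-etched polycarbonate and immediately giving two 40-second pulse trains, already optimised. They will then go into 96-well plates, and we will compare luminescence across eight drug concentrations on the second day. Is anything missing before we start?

I would change one thing. You go directly from depositing the cells to an operation that needs them closely joined to what lies underneath. Such a joint generally owes something to the affinity between the materials, and pressure may not supply what is lacking. If the cells haven't hugged the pore rims when your trains begin, little DNA will enter. Luminescence would hover near background at every dose, and an active drug could look inert.

With INS-1 cells on uncoated polycarbonate, poor delivery is the expected outcome, even with good pulses and a spin. Polyvinylpyrrolidone and fibronectin also leave it very low. What makes a large difference is a thin layer of alumina, probably by encouraging attachment in those first moments.

Ask for about 12 nm, grown by atomic layer deposition at 90 °C on membranes with nominal 200 nm pores. Keep your spin and pulse settings, and check a coated membrane with fluorescently labelled plasmid, read right after pulsing. Once uptake is clear and untreated wells of transfected cells glow well above background, run the drug series on that batch.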